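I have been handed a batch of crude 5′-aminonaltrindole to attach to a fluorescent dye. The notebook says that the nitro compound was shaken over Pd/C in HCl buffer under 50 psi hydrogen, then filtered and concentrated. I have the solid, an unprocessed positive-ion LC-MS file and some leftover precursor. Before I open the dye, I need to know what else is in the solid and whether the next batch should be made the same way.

My instinct is to search for over-reduction, two units above the amine's [M+H]⁺ of 430.21. That search would miss something, because the HCl can supply chlorine. A monochlorinated amine can form even over Pd/C and hydrogen, which I usually think of as removing aryl chlorine.

Replacing hydrogen with chlorine adds 33.96, so I will first extract m/z 464.17. I want to see whether 466.17 coelutes with it at about one-third the intensity, normally at a different retention time from the target. If so, I will purify the amine before labeling, since the chlorinated amine can consume dye too. The chlorine would probably be on the electron-rich phenol ring, although mass alone cannot place it.

The evidence for this side reaction is thin and concerns the 7′ isomer, so only my own chromatogram can tell me whether it matters here.

For the next batch, I will replace HCl with acetic acid. I will also charge the precursor as its free base, because a hydrochloride would put chloride straight back into the bottle.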